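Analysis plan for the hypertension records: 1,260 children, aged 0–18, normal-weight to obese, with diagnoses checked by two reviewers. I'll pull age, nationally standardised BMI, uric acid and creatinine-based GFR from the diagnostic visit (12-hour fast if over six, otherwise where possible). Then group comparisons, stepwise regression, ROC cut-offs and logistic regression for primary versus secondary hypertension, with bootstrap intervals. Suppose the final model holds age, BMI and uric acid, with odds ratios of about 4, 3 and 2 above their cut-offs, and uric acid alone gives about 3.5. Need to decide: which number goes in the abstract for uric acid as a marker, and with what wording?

Let's ask what each number compares. The 3.5 compares children above and below the uric acid cut-off, but those above also tend to be older and heavier, and both features favour primary hypertension. The 2 compares children in the same age and BMI categories, so it is closer to what uric acid adds.

Could pooling weight groups explain that remainder too? We already have standardised BMI in the model, so only differences within its categories, or within the age categories, can still leak through. Those matter somewhat, since urate rises with weight and through puberty, especially in boys. But adjustment has removed about 0.56 from a log odds ratio of 1.25, and the leftovers would have to remove another 0.69, more than the main split did. Some shrinkage is likely, while disappearance is less so. We can check by refitting with continuous age and BMI, plus sex and GFR.

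We also chose the variables and cut-offs from these data, which flatters the estimate. With 1,260 children that should be modest, provided the smaller diagnostic group is well represented, and we can capture it by repeating the selection within each bootstrap.

So we put the adjusted odds ratio of about 2 in the abstract: "Among children with hypertension, uric acid above [cut-off] was associated with approximately twice the odds of primary rather than secondary hypertension after adjustment for age and BMI categories (95% CI [limits])." The 3.5 belongs in the results, labelled unadjusted. We describe uric acid as a modest supporting marker whose cut-off needs external validation.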